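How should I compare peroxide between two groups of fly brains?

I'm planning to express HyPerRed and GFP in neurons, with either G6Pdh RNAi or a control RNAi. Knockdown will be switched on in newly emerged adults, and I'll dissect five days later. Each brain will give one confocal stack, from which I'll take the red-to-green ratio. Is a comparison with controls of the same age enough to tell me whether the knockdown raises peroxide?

Best answer: The standard approach is to compare ratios between age-matched groups, and its weakness is that it assumes the sensor still works in both. That matters when antioxidant metabolism has been impaired for weeks. Anecdotally, HyPerRed and the NADPH sensor iNap1 seem to go completely dark in older fly neurons with pentose phosphate pathway knockdown, while controls fade less. The stressed brains could then look as though they held less peroxide.

Your flies, however, will have had only five days of knockdown, and both sensors are still measurable in adult brains at that point. The comparison you propose is the right one.

Rear the two genotypes together, dissect them in alternating order, and keep laser power, gain and imaging depth the same. Outline the same region in every brain, subtract the background from each channel, and divide HyPerRed by GFP. Then compare the groups with each brain as one replicate, and read a higher ratio in the knockdown as more peroxide.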